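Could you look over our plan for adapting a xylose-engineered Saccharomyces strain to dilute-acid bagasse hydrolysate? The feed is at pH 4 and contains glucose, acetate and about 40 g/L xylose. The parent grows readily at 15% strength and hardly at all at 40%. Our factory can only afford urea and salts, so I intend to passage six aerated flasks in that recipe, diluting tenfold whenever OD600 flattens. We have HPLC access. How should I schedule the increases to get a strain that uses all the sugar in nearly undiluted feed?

Change the supplements before planning the increases. Your yeast will probably take glucose first, acetate next and xylose last. If cultures on urea and salts stall early, each transfer rewards survival and a quick start, and you can end up with tolerant cells that leave the xylose behind. Yeast extract helps cultures grow on into the xylose phase, where selection can act on it. Some cells evolved this way later consume xylose on the cheap recipe too.

1. Give four lines 10 g/L yeast extract. Give two lines 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄, 0.5 g/L MgSO₄·7H₂O, vitamins and trace elements. The exact split is a judgment call.
2. Begin at 15% hydrolysate. Add 20 g/L xylose below 30% strength, and 10 g/L from there to 50%. Include 50 mM potassium hydrogen phthalate, because acetate uptake raises pH.
3. Restart at OD600 0.1 or less. A tenfold dilution can carry over enough cells to withstand the inhibitors without adapting.
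4. Transfer as growth flattens, confirming by HPLC that xylose is gone. If a mineral line keeps stopping low with xylose left, branch it into yeast extract.
5. Increase the strength whenever lag and final density stop improving, aiming for about 90%.
6. Test isolates from all six lines in concentrated hydrolysate with the factory supplements. Rank on residual xylose and final biomass, then lag. Expect some extract-evolved isolates to grow poorly here. Growth on clean xylose medium cannot replace this test.

The evidence for this approach is narrow and does not establish nitrogen as the cause, since inoculum density and oxygen may also matter. Your two mineral lines will show whether bagasse poses the problem at all. If they finish the xylose, enrichment may be unnecessary. Test separately if the factory omits vitamins, and recheck tolerance if you add a production pathway.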